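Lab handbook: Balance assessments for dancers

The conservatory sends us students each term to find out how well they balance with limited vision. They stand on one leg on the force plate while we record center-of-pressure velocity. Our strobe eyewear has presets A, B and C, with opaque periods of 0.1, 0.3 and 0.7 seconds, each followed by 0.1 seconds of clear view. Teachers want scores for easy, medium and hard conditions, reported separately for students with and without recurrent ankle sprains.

Do not assign difficulty from the preset letter. Going from A to C removes more vision while slowing the flicker, and those changes need not push sway in the same direction.

1. Calculate occlusion as opaque / (clear + opaque) and frequency as 1 / (clear + opaque). A gives 50% at 5 Hz, B gives 75% at 2.5 Hz, and C gives 87.5% at 1.25 Hz. Enter presets as categories, because they do not form a single dose scale.

2. Write down your expectations, so that flat results are not mistaken for an equipment fault. Healthy adults on firm ground typically sway about half again as fast at 50% occlusion, with little more at around 80%. People with chronic ankle instability may do worst at A. That reversal is weakly supported, and both patterns need checking in dancers.

3. Pilot all presets alongside eyes-open and eyes-closed stance to see whether three distinct grades exist. If they do not, try flicker-free dimming or progressively softer foam. Separating flicker from occlusion requires varying them independently. If you add foam, test every preset on every surface, or its effect could be credited to vision.

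4. Counterbalance preset order, because practice flatters whichever comes last.

5. Choose total or mediolateral velocity in advance, since sway area and anteroposterior velocity may miss differences in how the groups respond. Calculate 100 × (condition − baseline) / baseline for each dancer. Test the group-by-preset interaction two-sided before pooling presets, because averaging could conceal a reversal.

6. Confirm that sway rises across presets within each group before writing easy, medium or hard. Review raw velocities, order effects and failed attempts, since retries give unsteady dancers extra practice and fatigue. If no ordering emerges, report scores by frequency and occlusion.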